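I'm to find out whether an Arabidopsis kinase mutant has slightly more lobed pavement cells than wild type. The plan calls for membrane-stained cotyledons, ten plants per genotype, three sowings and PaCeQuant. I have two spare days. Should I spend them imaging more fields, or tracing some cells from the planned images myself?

I'll only get numbers for cells the program manages to recover. If recovery varies with the property I care about, what remains misrepresents the whole. Washing fat from a lipid extract with hexane does this: ceramides partly leave too, while phospholipids stay.

PaCeQuant probably misses large, highly lobed cells more often. That would drag my mutant toward wild type, and extra fields would only make me more confident in a false null.

So I'll trace. With genotypes hidden, I'll outline every complete, in-focus cell touching each field's diagonal, about 80 per genotype per sowing. Since diagonals favour big cells, I'll compare detected and missed cells within that sample. If the missed ones are more lobed, I'll base the comparison on my own outlines, with plants as replicates.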